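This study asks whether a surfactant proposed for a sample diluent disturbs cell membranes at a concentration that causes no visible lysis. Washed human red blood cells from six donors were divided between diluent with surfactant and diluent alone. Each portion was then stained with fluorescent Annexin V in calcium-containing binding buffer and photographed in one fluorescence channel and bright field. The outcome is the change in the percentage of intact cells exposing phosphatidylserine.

We will count every intact Annexin V-positive cell. Sorting patches by location is necessary in budding yeast, where old division sites stain without injury and must be recognized by their chitin rings. Human red cells have no bud scars, so the existing images are sufficient.

One intensity threshold will be applied to all coded images. For each portion, we will calculate 100 × (positive intact cells) / (all intact cells scored), recording ghosts separately. We will report the mean within-donor difference between surfactant and diluent alone, with its 95% confidence interval.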